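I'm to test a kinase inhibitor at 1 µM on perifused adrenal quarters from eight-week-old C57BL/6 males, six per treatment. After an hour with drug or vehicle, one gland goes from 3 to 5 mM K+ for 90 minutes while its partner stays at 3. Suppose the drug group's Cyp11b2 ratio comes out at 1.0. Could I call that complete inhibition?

Success here would consist of nothing happening. But tissue that can't respond gives the same reading as tissue that has been blocked, and an organ that responds inside a given animal may not do so once removed.

My donors are male, and male fragments show no detectable induction with this stimulus, whereas female fragments roughly double the transcript. The evidence is limited and the reason unknown, but I should expect 1.0 with vehicle too. I could be crediting an inert compound.

So I'll order females, and feed them a diet below 0.02% potassium overnight, as the working protocol does, though that step hasn't been shown to be necessary. I'll add a 10 nM tacrolimus group, which should abolish induction. I can claim inhibition only if vehicle shifts by about one cycle and the drug group shifts significantly less.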